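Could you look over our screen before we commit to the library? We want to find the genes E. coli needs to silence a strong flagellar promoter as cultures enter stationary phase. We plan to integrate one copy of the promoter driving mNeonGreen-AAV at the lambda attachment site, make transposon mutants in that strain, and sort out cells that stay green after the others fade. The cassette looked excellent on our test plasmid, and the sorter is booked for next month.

Change the tag to ASV before making mutants. Despite your plasmid result, single-copy AAV may leave cells dark even with the promoter active, so your sort could mainly recover ClpXP protease mutants. On mNeonGreen, ASV should preserve about half the brightness or more while still halving in roughly an hour.

Outcomes vary between labs, so pilot it on the sorter beside nonfluorescent cells and an untagged integrant at the same site. Measure decay after translation arrest in exponential and early stationary phase. Build the library once active and silenced populations separate clearly.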